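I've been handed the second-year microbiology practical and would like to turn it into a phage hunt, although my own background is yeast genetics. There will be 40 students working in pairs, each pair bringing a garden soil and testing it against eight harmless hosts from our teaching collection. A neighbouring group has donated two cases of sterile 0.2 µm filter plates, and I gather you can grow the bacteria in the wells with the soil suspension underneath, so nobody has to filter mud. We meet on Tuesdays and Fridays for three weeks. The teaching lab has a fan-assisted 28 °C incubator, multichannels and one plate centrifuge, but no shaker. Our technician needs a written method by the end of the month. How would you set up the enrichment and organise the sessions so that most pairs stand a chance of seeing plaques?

I'd give each pair one enrichment plate, enrich from Tuesday to Friday, and keep the last week for purification or repeats.

Mix about 10 g of moist soil with 40 mL of broth, let it settle, and decant into a shallow tray. Use dilute nutrient broth with 1 to 2 mM calcium chloride, provided your hosts grow in it. Check that the donated membranes are hydrophilic, and remove the underdrain. Load 200 µL per well of overnight culture diluted 1:50, with one host per row, three replicates and medium blanks.

Have students seal every well with adhesive PCR film. Loosely lidded wells can lose liquid even while touching the suspension, lowering phage yield, and breathable seals may do the same. Support the plate so its membranes touch the liquid and phages can diffuse in, lowering it at an angle to release bubbles. Your fan will dry the trays, so use closed boxes lined with wet towels.

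On the first Friday, transfer the cultures to fresh filter plates with underdrains intact, then spin into sterile collection plates at about 1,500 × g for five to ten minutes, within the plate's rating. Twenty plates make a queue, so just refrigerate the filtrates that day. On the second Tuesday, pool replicates and spot 5 µL of tenfold dilutions on each host in 0.5% top agar, allowing 160 plates plus spares. Pick and replate plaques on Friday, purify again on the third Tuesday, and compare results on the final Friday. Have the technician refrigerate overlays once lawns develop, usually after one or two days.

Host choice will matter most. Favour soil organisms such as Bacillus subtilis, Microbacterium foliorum, Arthrobacter and Pseudomonas fluorescens, and encourage compost-rich samples. Include a known phage and its host in a separate tray, both to check the method and to give unlucky pairs something to purify.

Before finalising the method, pilot three or four soils in that incubator and replace unproductive hosts. Aerobes generally cope in sealed wells, but that's less certain without shaking, so check that yours grow and the known phage multiplies. If the plates disappoint, enrich soil and host together in loosely capped tubes, then use the plates to filter the settled liquid.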